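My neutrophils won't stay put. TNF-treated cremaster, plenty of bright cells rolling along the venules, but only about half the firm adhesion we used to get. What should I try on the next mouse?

Try a fresh aliquot of TNF first. Surgery alone produces plenty of rolling, so a weak stimulus can look just like this.

1. The TNF may have lost activity. Give 500 ng intrascrotally in about 200 µl of saline and image at 2 to 4 hours. Store single-use aliquots with carrier protein at minus 80 °C.

2. Your label may be interfering. If those bright cells carry anti-Ly6G or Gr-1, use only 1 to 2 µg, azide-free, since higher doses can impair recruitment or deplete neutrophils. Prefer clone 1A8.

3. The preparation may have drifted. Keep the superfusate at 35 to 37 °C and pH 7.4 at the tissue, and compare 20 to 40 µm venules with similar shear.

On the next mouse, count adhesion by transmitted light before giving any label, scoring cells stationary for 30 seconds, then recount 20 minutes after labelling. Measure rolling speed too. Around 5 to 10 µm/s means the TNF worked, whereas 30 or more suggests it didn't. Adhesion that falls only after labelling implicates the label, while many cells already outside the vessel suggest you are imaging late.

If adhesion stays low, inject about 600 ng of CXCL1 intravenously. Arrest within a minute or two shows that the integrins work, and I would then change the TNF lot.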